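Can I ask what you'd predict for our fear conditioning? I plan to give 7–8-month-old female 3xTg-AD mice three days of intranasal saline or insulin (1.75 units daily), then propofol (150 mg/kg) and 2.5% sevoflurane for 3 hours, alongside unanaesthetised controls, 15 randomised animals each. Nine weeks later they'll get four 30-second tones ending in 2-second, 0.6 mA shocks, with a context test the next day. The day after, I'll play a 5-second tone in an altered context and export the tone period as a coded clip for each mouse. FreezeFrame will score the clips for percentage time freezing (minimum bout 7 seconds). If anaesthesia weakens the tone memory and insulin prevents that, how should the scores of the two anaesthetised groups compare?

Let's follow a freeze from the mouse to the spreadsheet. We start with a tone memory, which produces immobility when the tone sounds. If your hypothesis holds, insulin-treated mice should freeze more than saline-treated mice. With only five seconds of tone, though, some of the response is lost to initial orienting, and much of it continues after the sound stops.

Next we export just the tone period. Everything before and after is left behind, so we have a five-second clip.

Then FreezeFrame finds stretches of low motion and counts only those lasting at least seven seconds. We might wonder whether this merely favours long freezers over short ones, but here the problem is absolute. A mouse that is motionless in every frame supplies five seconds, and that bout is discarded. Even if it stays frozen for another half minute, the software never sees it. We divide zero accepted seconds by five for every animal.

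So both anaesthetised groups will score 0%, as will the unanaesthetised controls, whatever they remember. That tie would say nothing about insulin. Before running the test, we should set the minimum bout to roughly one second, check it against hand scoring, and use several 30-second tones to match training, with a pre-tone baseline in the altered context. Existing five-second clips could be rescored with the shorter bout, though they would be noisy. With those changes, your hypothesis predicts more freezing with insulin than with saline, approaching the unanaesthetised level.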